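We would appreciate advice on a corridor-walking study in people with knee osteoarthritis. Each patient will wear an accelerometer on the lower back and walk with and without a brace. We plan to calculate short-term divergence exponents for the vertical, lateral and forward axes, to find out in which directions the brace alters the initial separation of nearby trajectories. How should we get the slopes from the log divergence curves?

The usual approach fits one step or stride on every axis, but that assumes the same span covers the same phase of each curve. It fails for treadmill force plates in healthy adults, where the fast rise occupies around 0.5–0.75 stride for vertical force, 1.5–2 strides for lateral centre of pressure and still more fore-aft, the last perhaps stretched by drift along the belt. Your patients, sensor and corridor need their own timings.

Run your full pipeline on a few patients, braced and unbraced, and plot each axis until it flattens. Superimpose step and stride fits, along with one covering 10–90% of the maximum. That third fit is serviceable, though its reliability need not be any higher. Log curves shift with units, so you might begin by measuring from initial value to peak and fitting between the first 10% and 90% crossings. Document that choice and the curve length.

If a fixed window sits inside all three rises and withstands modest changes in length, keep it. Otherwise use the 10–90% fit, and report the brace effect under both.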